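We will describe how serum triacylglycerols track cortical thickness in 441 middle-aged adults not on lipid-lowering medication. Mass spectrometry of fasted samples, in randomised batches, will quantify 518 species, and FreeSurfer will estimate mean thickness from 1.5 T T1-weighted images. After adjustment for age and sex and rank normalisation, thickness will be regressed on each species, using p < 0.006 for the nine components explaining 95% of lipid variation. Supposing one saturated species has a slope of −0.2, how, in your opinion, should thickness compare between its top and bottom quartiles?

Let's first put the slope into usable units. With both variables rank normalised, −0.2 means 0.2 standard deviations less thickness per standard deviation of lipid. The outer quartiles of a normal distribution average about 1.27 standard deviations either side of the mean, so they sit 2.54 apart, and we get a thickness gap of about 0.5 standard deviations. If adjusted mean thickness has a standard deviation of roughly 0.08 to 0.10 mm, that is 0.04 to 0.05 mm.

We might worry that this is far smaller than a roughly 1 mm voxel. But FreeSurfer fits surfaces with subvoxel precision and averages across the whole cortex, leaving a per-person error of perhaps 0.03 mm even at 1.5 T. With 110 people per quartile, the standard error of the gap, including that noise, is roughly 0.012 mm. The slope itself has a standard error near 0.047, putting it about 4.3 standard errors from zero, comfortably beyond the 2.75 our threshold requires.

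We should also consider apolipoprotein E genotype, which could influence both measurements. Its contribution is approximately the product of its correlations with each, so explaining our slope would take about 0.45 on both sides. Plausible values in middle age are roughly 0.1 to 0.2 with a triacylglycerol and 0.1 or less with global thickness. That gives at most about 0.02, a tenth of our slope. Besides, we are describing an association, and a shared cause would change its interpretation without removing the observed gap.

So, assuming a roughly linear relationship, we expect the top quartile to have thinner cortex than the bottom quartile by about half a standard deviation after age and sex adjustment. That is roughly 0.05 mm, or 2% of a 2.5 mm cortex, with substantial overlap between individuals.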